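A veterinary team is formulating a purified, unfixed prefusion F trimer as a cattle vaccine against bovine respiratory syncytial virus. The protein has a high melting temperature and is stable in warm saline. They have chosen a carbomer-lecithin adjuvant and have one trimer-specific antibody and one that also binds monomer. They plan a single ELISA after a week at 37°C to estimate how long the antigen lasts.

1. Why should they first sample the actual mixture at 0, 2, 6, 12, 24, 48 and 72 hours? This adjuvant can eliminate binding to thermostable, unfixed HIV Env within three days. Whether F behaves similarly needs testing, and one late blank would reveal no lifetime.

2. How should they calculate retention? For each antibody, use 100 × response / untreated starting response, alongside native gels. Both signals may vanish together, which their ratio would hide.

3. What if both disappear early? Retest after cross-linking or switching to saponin complexes, which leave about half of Env binding after a week.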